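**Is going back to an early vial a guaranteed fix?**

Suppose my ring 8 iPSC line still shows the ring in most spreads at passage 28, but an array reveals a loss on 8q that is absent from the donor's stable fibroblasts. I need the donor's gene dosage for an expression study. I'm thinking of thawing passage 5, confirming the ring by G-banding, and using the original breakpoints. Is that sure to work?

No. Early passages can already be altered, and a thawed culture can change as you expand it. Finding the ring again won't settle the matter, since banding can greatly understate gains and losses along it. Carrying on at passage 28 with the donor's labels would misassign the genes in the new loss, and an unchecked early vial risks the same mistake.

The vial is still worth trying. Expand it and take DNA and RNA from one harvest. Run that DNA on a copy-number array, preferably with SNP probes to detect replacement of the ring by a duplicate of the normal chromosome 8. Compare the result with the fibroblast profile and at least 25–50 banded metaphases, and look for trisomy 12 or 17 while you have the data.

Ordinarily I would first try relabelling the changed line from its own array, but you need the original dosage. Accept the thawed culture only if its harvest DNA matches the donor's. If it doesn't, screen sibling clones the same way and use one that does.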